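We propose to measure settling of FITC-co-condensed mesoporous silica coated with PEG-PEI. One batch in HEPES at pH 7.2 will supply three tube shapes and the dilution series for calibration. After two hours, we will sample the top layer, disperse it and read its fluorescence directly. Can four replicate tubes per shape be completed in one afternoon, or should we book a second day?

The schedule depends on whether direct readings are valid, since this label sits beside a material that alters its output. Such interference misleads when signal per particle differs between the things compared. PEG-PEI can dim this silica roughly 5- to 20-fold despite its positive charge, possibly by trapping protons. A comparison with bare particles would therefore call for separate brightness measurements and overnight alkaline dissolution with matched standards.

Here, however, every sample and standard comes from the same coated batch in the same buffer. The dimming is already built into the calibration slope, and tube shape doesn't change it. A lower reading means less material in the top layer. Book one afternoon, and read all twelve samples directly as proposed.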